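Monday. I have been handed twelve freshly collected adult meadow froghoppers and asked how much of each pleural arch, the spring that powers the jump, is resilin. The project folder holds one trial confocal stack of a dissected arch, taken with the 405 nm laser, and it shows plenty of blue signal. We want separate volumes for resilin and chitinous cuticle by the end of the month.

I could count blue voxels, but what would I be counting? Chitinous cuticle also fluoresces blue at 405 nm, and that line probably excites resilin poorly. I would tend to overestimate resilin by an unknown amount, so it needs its own label.

I'll remove the muscle and photograph each arch under wide-field ultraviolet, which does reveal resilin. Then I'll stain overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, dehydrate in ethanol and mount in methyl salicylate. One arch goes first, to confirm that the stain survives.

For resilin I'll excite at 488 nm and collect 520–580 nm, setting the offset against an unstained arch. For cuticle I'll excite at 405 nm and collect 410–465 nm. I must segment the dye first and call only the remaining blue material cuticle.

Each volume is the voxel count times the voxel volume, with z-spacing multiplied by about 1.54 for our air objective. Since the dye isn't chemically specific, I'll compare my outlines with the photographs, then see how much changing the threshold matters.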